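Counting tumour cells in blood means first getting rid of the white cells, conventionally by discarding everything that carries the protein CD45. But some tumour cells carry it too, probably picked up from white-cell vesicles, and are discarded under the wrong name. A cocktail of other white-cell markers offers a better filter.

The general difficulty is that a badge believed to belong to one population may be worn by another, especially in circumstances that its first users never examined.

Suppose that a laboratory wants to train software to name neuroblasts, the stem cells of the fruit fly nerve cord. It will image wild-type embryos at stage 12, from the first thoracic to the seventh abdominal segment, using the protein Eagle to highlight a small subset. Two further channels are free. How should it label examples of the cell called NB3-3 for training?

The tempting badge here is Eagle at a familiar map position. Like CD45, it admits a stranger, although this time the stranger would be kept. The software would learn the wrong thoracic cell and score well against equally mistaken labels.

At this stage each thoracic half-segment contains five Eagle-positive neuroblasts, and each abdominal one four. The extra cell, provisionally NB3-4, occupies the expected NB3-3 position and makes the protein Msh. Use the free channels for Engrailed and Msh. Put aside the two Engrailed-positive cells, then label the Msh-negative one among the rest as NB3-3. In the thorax, it is the extra cell's lateral neighbour.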